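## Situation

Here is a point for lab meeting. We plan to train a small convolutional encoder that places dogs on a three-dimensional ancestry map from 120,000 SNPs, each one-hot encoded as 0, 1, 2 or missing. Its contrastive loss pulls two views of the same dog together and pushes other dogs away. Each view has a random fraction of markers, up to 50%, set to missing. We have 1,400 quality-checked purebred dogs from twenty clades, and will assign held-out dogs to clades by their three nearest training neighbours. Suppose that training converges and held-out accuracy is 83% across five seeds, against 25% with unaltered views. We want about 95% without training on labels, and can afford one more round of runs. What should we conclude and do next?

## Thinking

The jump from 25% to 83% tells us that how the views differ matters greatly. Identical views match automatically, so the encoder only has to spread dogs apart. Masking forces it to use information repeated across markers, much of which reflects ancestry. So what holds back the rest?

Bad luck or unfinished training seems unlikely, given five seeds and convergence. Three dimensions might be cramped, but they can hold twenty separate clusters, and that map is what we want. The loss also pushes relatives apart, which may cost something, although choosing friendlier negatives from our current map could entrench its errors.

Now consider what the two views share. Even at the heaviest masking, each retains 60,000 markers, with about 30,000 in common, and every shared call agrees exactly. Because missing has its own channel, we also tell the encoder precisely which entries to ignore. It can therefore match views through a dog's individual genotype pattern, without placing that dog near its relatives. Heavier masking would weaken this shortcut, but every visible call would still be trustworthy.

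Dogs from one clade differ by carrying different valid genotypes, and our views never differ that way. If we silently change some calls, individual details become unreliable while ancestry, spread over thousands of allele frequencies, should survive. That the data are quality-checked is no objection, since the purpose is to imitate variation between related animals.

Too much corruption could blur neighbouring clades, so I would spend the round on a few strengths, drawing each view's rate from zero up to perhaps 10%, 30% or 60%. Selected homozygotes would become heterozygous, and selected heterozygotes would become either homozygote. Choose the strength on a validation split of the training dogs, leaving the held-out set for the final score.

I am fairly confident that 83% is not the ceiling, though reaching 95% is uncertain. Keep the encoder, loss, masking and seeds, and add independent random genotype changes to each view.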